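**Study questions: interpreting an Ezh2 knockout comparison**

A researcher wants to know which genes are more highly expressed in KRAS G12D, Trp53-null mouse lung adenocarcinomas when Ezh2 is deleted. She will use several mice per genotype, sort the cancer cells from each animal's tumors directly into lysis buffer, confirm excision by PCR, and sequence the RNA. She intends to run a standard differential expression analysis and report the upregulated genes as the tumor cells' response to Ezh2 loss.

**1. When does an Ezh2 knockout give a misleading picture of a tumor, and does that apply here?**

The trouble arises when cells grown as monolayers stand in for the tumor. In this type of mouse lung cancer, deletion raises Hox genes in monolayers while they stay off in tumoroids and tumors, and many signatures change in opposite directions. Her cells, however, go from the tumor into lysis buffer. They never adapt to a dish, so both their chromatin and their supply of transcriptional activators come from the setting she wants to describe. Her standard comparison answers her question.

**2. How should she carry out the analysis?**

She should assess read quality, align the reads, and count them by gene, treating each mouse as one biological replicate. Next she should remove genes with too few reads to test, normalize for library size and composition, and fit a count-based model comparing null with wild-type. She should then adjust the P values for multiple testing and apply thresholds chosen in advance, such as a log fold change above 0.5 and an FDR below 0.05. The resulting table should give each gene's effect size and adjusted P value.

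**3. Suppose Foxp2 is significantly higher in the null samples and Hox genes have almost no reads in either group. What should she report?**

She should take both readings at face value. Foxp2 rises in these tumors after Ezh2 deletion, and Hox silence is their normal behavior even when excision is complete. PCR establishes the genotype, and the RNA comes from the very cells her claim concerns. She should report Foxp2 and the other genes passing her thresholds as upregulated in Ezh2-null tumor cells, exactly as planned.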